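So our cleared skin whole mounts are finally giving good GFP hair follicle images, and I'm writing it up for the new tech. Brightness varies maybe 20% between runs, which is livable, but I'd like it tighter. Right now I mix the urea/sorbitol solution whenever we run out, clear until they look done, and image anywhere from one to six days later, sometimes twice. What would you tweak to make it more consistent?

I'd fix the imaging day first. Transparency, swelling and GFP brightness can all keep changing in urea/sorbitol, so that one to six day window is your likeliest source of variation. A 20% spread is already respectable, so the write-up only needs a few rules:

1. Use a set clearing time, temperature and volume, then image at a set interval, such as 24 hours later. To choose it, follow one batch daily, using fresh fields, and pick where brightness changes least.
2. Make the solution by weight on a schedule, ideally weekly, because urea breaks down and the pH drifts. Avoid heating above about 37 °C, cap tightly, and record the date and pH.
3. Measure brightness from the first scan only, since repeats add bleaching and soaking time.
4. Keep fixation time and fat removal the same. Hold waiting samples in PBS with 0.02% azide, dark at 4 °C, and count back from the microscope booking to start clearing.
5. Save one acquisition preset, warm up for 30 minutes, and image a fluorescent reference slide each session.

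If cleared samples have to wait and you see them dimming, 1% (w/w) EDTP (Quadrol) in the final soak and mounting solution may slow the fading. Try it on half a sample first, as it's unproven in your mix and any brightening would break comparisons with earlier runs.

If the spread persists while the slide reads steady, check body site and hair cycle stage, as the remainder may be biological. Include photographs of properly cleared and undercleared skin over printed text, so the tech knows what you mean by done.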